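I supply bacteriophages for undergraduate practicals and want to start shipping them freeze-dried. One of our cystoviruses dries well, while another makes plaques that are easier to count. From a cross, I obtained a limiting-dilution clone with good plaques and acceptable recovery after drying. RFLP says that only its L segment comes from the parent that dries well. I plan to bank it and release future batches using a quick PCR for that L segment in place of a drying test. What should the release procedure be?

Your PCR can replace the drying test only if L really predicts recovery, so establish that before banking. Dilution cloning sometimes carries two genotypes forward, and uneven amplification or a faint band can conceal one in RFLP. One population could be giving you the nice plaques while another survives drying. Their proportions could then drift while every batch passes the PCR.

**Begin with the tube you dried from.** Have L, M and S sequenced from that passage and both working parents. Ask for raw data, and look for both parental alleles at several sites in any segment. The consensus alone will not do.

**Find out what you could have missed.** Run defined parental mixtures through the same genotyping to get a detection limit per segment. Then work out f = (observed − low)/(high − low), the proportion of hardy phage that would explain your recovery. Enter unlogged surviving fractions, with the parents as low and high and your clone's lower confidence bound as observed. If the fragile parent barely survives and your bound is a tenth of the hardy parent's recovery, f is about 10%, which Sanger sequencing would usually miss. Rule out mixture only when f comfortably exceeds the measured limit. Titer straight after rehydration, since regrowth can magnify rare survivors.

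**Purify again.** Genotype several new plaque isolates, and score each for recovery and plaque appearance. If they differ, the original was probably mixed.

**Check that the marker travels with the trait.** Note every departure from the parental sequences, because a mutation elsewhere could protect all the subclones. Compare independently derived reassortants and the reverse combination, remembering that a variant in a parent can enter several crosses.

Bank a sequenced subclone that passes both tests. Adopt PCR release when recovery reliably accompanies L in verified clones. Meanwhile, keep testing dried batches and describe L as implicated, with mixture and other mutations unresolved.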